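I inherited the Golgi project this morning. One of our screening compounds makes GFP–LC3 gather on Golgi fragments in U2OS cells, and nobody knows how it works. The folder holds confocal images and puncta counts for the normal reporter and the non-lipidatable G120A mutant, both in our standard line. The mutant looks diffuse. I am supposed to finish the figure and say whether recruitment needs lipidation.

More replicates are tempting, but each would contain the same endogenous lipidated LC3. If that pool takes the available sites, G120A could stay diffuse despite being able to bind. I need to see both reporters in cells that cannot lipidate any LC3.

I will get an ATG5 knockout and its parent, and blot to verify that chloroquine produces no LC3-II in the knockout. Two lines, two separately expressed reporters and three treatments (vehicle, compound, two hours of starvation) make twelve groups. Starvation should work only for normal GFP–LC3 in the parent. Induction is treated minus vehicle puncta per cell within each pairing, because p62 aggregates raise the knockout baseline.

Recruitment of both reporters in knockouts would make lipidation dispensable, whatever my current images show. A response confined to the normal reporter in the parent would support a requirement, provided knockouts still form the fragments. I will check Golgi colocalization and blot for endogenous LC3-I retained after saponin extraction. Nobody knows how often compounds show this masking, so I am keeping both outcomes open.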